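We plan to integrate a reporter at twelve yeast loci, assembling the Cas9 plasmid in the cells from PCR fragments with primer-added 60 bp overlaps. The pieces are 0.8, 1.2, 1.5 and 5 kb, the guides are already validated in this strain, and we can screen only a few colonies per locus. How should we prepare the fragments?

Poor cutting is the usual fear, but your guides are validated. Consider instead how you'll recognize a complete fragment. Any single reading merges forms that happen to share it, as when a drug is called amorphous from one Raman band that a crystal form also gives.

Your 5 kb piece would run normally even without an overlap. You'd overrate it, and get unedited colonies whose plasmids closed without Cas9.

High-fidelity enzymes probably do leave some long products incomplete, which can hurt more than point mutations. Re-amplify each purified, diluted fragment using primers of about 20 nucleotides at its extreme ends. Tailed primers would conceal the defect. Include a no-template tube and, ideally, an assembled plasmid. If only the plasmid amplifies, remake the fragment from its original template with another enzyme, such as the less accurate PrimeSTAR GXL, and retest.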